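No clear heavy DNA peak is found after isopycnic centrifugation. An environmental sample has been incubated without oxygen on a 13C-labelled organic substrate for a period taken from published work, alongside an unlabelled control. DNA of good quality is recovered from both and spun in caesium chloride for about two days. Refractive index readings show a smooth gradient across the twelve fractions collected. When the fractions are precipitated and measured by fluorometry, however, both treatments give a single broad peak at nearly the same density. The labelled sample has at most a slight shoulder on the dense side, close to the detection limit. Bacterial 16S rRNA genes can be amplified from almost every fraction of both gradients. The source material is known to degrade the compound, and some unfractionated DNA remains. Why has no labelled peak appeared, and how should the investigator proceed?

Most likely, only a small part of the community has become labelled, and its DNA is hidden by the unlabelled bulk. This is common in anoxic incubations, where growth yields are low, and fluorometry is often too insensitive to reveal it. Amplification from nearly every fraction is normal, because traces of DNA occur throughout a gradient.

The investigator should first run 16S rRNA gene qPCR on the existing fractions, including archaea and a functional gene if one is known, and plot the proportion of copies against density. Sequencing matched fractions from both gradients will then show whether particular taxa have shifted. Full labelling adds about 0.036 g/mL, but a reproducible shift of 0.01 is informative. The control comparison is essential because GC-rich DNA is also dense.

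If nothing shifts, the incubation was probably too short, or the label was diluted by native carbon. Isotope ratio analysis of the remaining DNA can test this, as clear separation needs roughly 20 atom% 13C. The incubation should then be repeated with uniformly labelled substrate and several harvests, timed by measured substrate loss and 13CO2 or 13CH4 production. Methanogenic cultures on long-chain alkanes may run weeks to months later on the uniformly labelled form, so in that case each treatment should be followed separately and harvested at the same conversion.

Poor separation is less likely, given the smooth gradient, but can be checked by spinning mixed labelled and unlabelled bacterial DNA and collecting about 20 fractions. If growth is simply too slow, RNA or protein probing is more sensitive.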